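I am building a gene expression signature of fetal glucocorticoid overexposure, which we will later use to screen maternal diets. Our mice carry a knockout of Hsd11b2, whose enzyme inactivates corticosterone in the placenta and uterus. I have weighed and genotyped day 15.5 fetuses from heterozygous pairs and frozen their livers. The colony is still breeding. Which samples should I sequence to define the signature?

Most people would sequence nulls against wild-type littermates. But both developed in a heterozygous mother beside mutant placentas, so both may be overexposed, and any transcript shifted throughout the litter would drop out of your signature.

Set up fresh intercrosses alongside wild-type × wild-type matings from your colony, matching dams for age and parity. Sequence all three intercross genotypes plus offspring of wild-type parents, keeping the two wild-type groups separate. Compare nulls with wild-type littermates, then those littermates with the separately bred wild types, using dams as replicates. Build the signature from the summed differences.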